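A soil ecologist would naturally assume that more "plant pathogen" reads in a pot of grass mean more threat to the grass. I now gather that the category includes parasites of any plant, and that one fungus, probably living on overlooked moss, can drive the whole difference. Unplanted controls don't rule that out.

My other reading concerned an antibody used to measure DNA:RNA hybrids. It also binds double-stranded RNA, which survives the usual RNase cleanup and can rise in just the mutants expected to accumulate hybrids. Specific digests are needed to tell the two apart.

Each time, a broad signal bears a narrow name, and an unnoticed contributor supplies a believable result.

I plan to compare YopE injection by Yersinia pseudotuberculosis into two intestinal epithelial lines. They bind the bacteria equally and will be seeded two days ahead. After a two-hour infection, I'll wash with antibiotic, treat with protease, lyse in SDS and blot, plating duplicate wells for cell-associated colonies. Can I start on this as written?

My narrow name is "injected", and my broad signal is whatever the protease misses. Internalized bacteria would be sheltered, like the RNA that outlasts cleanup, and SDS would release their YopE. My colony count, like the fungal total, would conceal the split. I could overrate injection in whichever line engulfs more.

With Pseudomonas ExoS, equally binding lines can differ severalfold in uptake, and the protected band can track it. That is correlative, and for Yersinia it gives me only a suspicion to test. I have no digest that distinguishes the two pools of YopE, so I'll count bacteria. On slides matched for medium, dose and time, I'll stain external bacteria, then permeabilize and stain all of them in a second colour. I'll score about 150 cells per line across independent experiments. Similar or negligible uptake would leave injection a fair interpretation, while a band that follows internal counts gets reported as cell-associated YopE.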